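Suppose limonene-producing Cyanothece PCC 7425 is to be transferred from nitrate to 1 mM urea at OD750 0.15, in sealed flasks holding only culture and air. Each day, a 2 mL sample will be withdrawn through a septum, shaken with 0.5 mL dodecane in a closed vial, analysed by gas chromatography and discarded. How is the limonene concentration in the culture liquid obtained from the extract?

Begin with a mass balance. A sample of volume Vs and concentration Cs contains Cs × Vs of limonene. Extraction moves a fraction R into a solvent volume Vd, giving a measured concentration Cd. Hence

Cd × Vd = R × Cs × Vs,

and Cs = Cd × Vd / (R × Vs).

For these volumes, Cs = 0.25 × Cd / R. Read Cd from standards prepared in dodecane, and find R by taking a known limonene spike in product-free culture through the same extraction. The result describes the liquid and excludes limonene in the flask's headspace.

Could the solvent also change how much limonene is made? It does when dilute urea cultures of this strain grow beneath dodecane from inoculation. Growth and recovered product then fall, and holding the overlay back for 72 hours reduces the loss. In this design, however, dodecane touches only samples that have left the flask for good, so it cannot inhibit the growing cells. Extract from the first day onward and apply the ordinary mass balance.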